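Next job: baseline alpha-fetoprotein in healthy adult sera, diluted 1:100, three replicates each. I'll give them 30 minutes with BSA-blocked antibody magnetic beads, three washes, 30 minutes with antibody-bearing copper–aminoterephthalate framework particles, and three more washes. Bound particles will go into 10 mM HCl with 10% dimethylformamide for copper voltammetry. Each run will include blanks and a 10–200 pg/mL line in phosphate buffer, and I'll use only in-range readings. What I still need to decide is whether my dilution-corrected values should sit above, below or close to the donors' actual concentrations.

Start with how much analyte you will have. Healthy adults carry roughly 1–10 ng/mL alpha-fetoprotein, which becomes 10–100 pg/mL after dilution and fits your line. Assuming a 100 µL aliquot, that is about 0.01–0.15 fmol, against something like a picomole of antibody on a typical bead dose. Capture sites will not run out, and incomplete binding at 30 minutes should affect standards and samples alike, since 1% serum is scarcely more viscous than buffer.

The main question is whether serum hinders capture or makes the label stick, which a buffer calibration would miss. You will have roughly 0.7 mg/mL serum protein, a vast excess over the target, but comparable to or below ordinary blocking solutions. The beads are already blocked, and three washes remove the bulk serum before the label arrives. That order also keeps serum albumin and amino acids from stripping copper out of the framework. An occasional donor with heterophilic antibodies could read high, but a general shift large enough to matter is unlikely at this dilution.

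Serum also contains its own copper, roughly 1 µg/mL, or about 1 ng in that diluted aliquot. For comparison, a 200 nm framework particle holds roughly a femtogram of copper, so labelling just 1% of some 30 million target molecules would deliver about 0.3 ng. Unwashed serum copper would therefore compete, but six washes, even at only tenfold each, make dissolved carryover negligible. The beads would have to retain several percent of it through all those washes to matter, which is unlikely.

Expect your dilution-corrected values to sit close to the donors' actual concentrations, with a reportable range of 1–20 ng/mL in the original serum. Record any lower readings as below 1 ng/mL, or rerun them less diluted, because dropping those donors would nudge the group baseline upward.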